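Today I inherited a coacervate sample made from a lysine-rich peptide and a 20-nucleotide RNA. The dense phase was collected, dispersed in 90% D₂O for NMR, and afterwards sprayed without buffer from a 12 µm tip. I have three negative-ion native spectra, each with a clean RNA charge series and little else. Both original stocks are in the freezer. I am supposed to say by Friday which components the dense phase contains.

I cannot write "RNA only" from these files. D₂O can wipe out a peptide's negative-ion signal while barely touching RNA, probably by spreading it over many sodium adducts. Positive charge is a poor excuse, since basic peptides can give strong anions from H₂O.

My first job is therefore to remake the sample and disperse equal portions in H₂O and in 10, 25, 50 and 90% D₂O. I will keep the tip size fixed, record both polarities from each tip without retuning, and run replicates. For each component and polarity, I will divide the tallest peak's signal-to-noise in H₂O by its value in D₂O. If the peptide loses far more in negative mode and gains adducts about 21/z to 22/z apart, the solvent is responsible.

For the inherited tube, I will try 1 µm tips, then ammonium acetate or roughly 100 V of in-source activation, which may break complexes. Recovery will be partial, and desalting alone is unlikely to suffice.

Evidence in mixtures is thin, so my control decides. Peptide can also mask RNA in H₂O, so any ratio must come from quantitative NMR.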